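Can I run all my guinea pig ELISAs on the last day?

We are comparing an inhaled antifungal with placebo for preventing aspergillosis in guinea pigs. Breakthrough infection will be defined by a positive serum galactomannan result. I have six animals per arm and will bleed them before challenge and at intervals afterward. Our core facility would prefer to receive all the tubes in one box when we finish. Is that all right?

Send the pre-challenge tubes ahead, and get the answers before assigning animals. The rest can travel together, coded.

Rabbits can have persistently high galactomannan without being infected. The evidence is limited even there, and I cannot say that guinea pigs do the same, but testing your first delivery will tell you. An animal that starts positive would meet your definition of breakthrough however well the drug worked. Finding out at the end shrinks an already small arm, and subtracting its initial reading may not help because strong background can obscure new antigen.

Test while the animals acclimatize, using a limit chosen in advance. An index of 0.5 is a starting point to verify in your own unchallenged animals. Confirm positives on fresh blood and swap out those that persist. Test again in the 24 hours before challenge, and randomize once those results arrive. If positives turn up, check feed, bedding, fluids, and antibiotics as possible sources. Any animal that first becomes positive after challenge stays in the analysis.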